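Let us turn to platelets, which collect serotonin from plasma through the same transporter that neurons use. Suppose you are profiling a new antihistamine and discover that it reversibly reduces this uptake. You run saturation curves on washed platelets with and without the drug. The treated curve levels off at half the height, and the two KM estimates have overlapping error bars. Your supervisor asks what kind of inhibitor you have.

Measure the drug's IC50 at low and high serotonin before you answer. Run complete curves together at one twentieth of KM, at KM and at five times KM, keeping uptake linear and preincubation the same throughout. Now divide the first IC50 by the last, and put a confidence interval on it. Competitive drugs give about 0.2, purely noncompetitive drugs give 1, and uncompetitive drugs give about 20. A ratio of 3 would point to mixed binding.

Why can't you just read "noncompetitive" off the saturation plot? Picture the transporters. Without serotonin, most wait facing outward. Feed them, and they queue facing inward, because coming back with potassium is the slow step. A drug that likes the inward shape now has more of it to bind.

Suppose its apparent affinity is four times higher at saturation than at rest. With half of Vmax left, KM becomes 0.5 + 0.5/4, or about 0.6 of control. Your error bars could easily swallow that, yet IC50 changes about threefold across our range. Few drugs have been characterized this way, so measure the shift for yours.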